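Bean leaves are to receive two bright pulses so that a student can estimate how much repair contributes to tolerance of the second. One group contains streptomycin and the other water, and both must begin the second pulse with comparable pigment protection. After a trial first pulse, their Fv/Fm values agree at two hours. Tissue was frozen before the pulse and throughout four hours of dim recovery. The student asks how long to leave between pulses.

Set the interval from HPLC measurements of both groups. The reason follows from what each leaf carries into the second pulse.

The first pulse builds up zeaxanthin (Z), which then returns through antheraxanthin (A) to violaxanthin (V). Since A is halfway back, the remaining de-epoxidation is

S = 100 × (Z + 0.5A)/(V + A + Z).

After a wait t, S equals its peak minus r × t, where r is the average net rate of decline. For equal peaks,

S(drug) − S(water) = [r(water) − r(drug)] × t.

Matching Fv/Fm fixes neither rate. Streptomycin can lower r without added photoinhibition, despite the epoxidase being nuclear-encoded. Treated leaves could thus start with extra zeaxanthin, confounding the estimated benefit of repair.

Plot S for both groups, with enough replication to detect a gap near ten points. Choose the earliest time when the gap's confidence interval lies within your preset tolerance. If none qualifies, test longer waits or report the unequal starting states. The apparently indirect slowdown rests on sparse evidence, so use the measured bean values.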